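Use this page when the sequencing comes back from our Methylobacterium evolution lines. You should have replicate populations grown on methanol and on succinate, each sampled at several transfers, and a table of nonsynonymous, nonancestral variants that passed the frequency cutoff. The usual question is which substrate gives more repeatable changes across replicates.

1. Count the time points per mutation in each population. One-time calls add private genes, making replicates look less alike.
2. Make gene lists from all mutations, then from those seen at least twice. Frequency cutoffs and chance corrections cannot substitute, because brief spikes survive both.
3. Compare the substrates' mean Jaccard similarity (shared genes divided by genes in either replicate) both ways. Permute whole populations, since pairs overlap.
4. Report both, using the filtered lists for lasting change. If the gap closes and the less similar group lost more genes, one-time calls probably caused it.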